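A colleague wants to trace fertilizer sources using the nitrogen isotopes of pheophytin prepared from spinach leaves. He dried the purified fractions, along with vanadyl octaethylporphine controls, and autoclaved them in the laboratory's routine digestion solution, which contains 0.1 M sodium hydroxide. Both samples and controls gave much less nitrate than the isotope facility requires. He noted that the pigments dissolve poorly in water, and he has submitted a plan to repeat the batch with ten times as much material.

Raise the sodium hydroxide to 0.5 M, with recrystallized potassium persulfate at 0.05 M, before changing the amount of pigment. That much persulfate neutralizes roughly 0.1 M base during heating, so the routine solution would have essentially none to spare. Insolubility is an unconvincing diagnosis because the equally hydrophobic control gives nearly quantitative nitrate in the more caustic mixture, even without irradiation. A shortage of base is the probable cause, though the mechanism is unsettled.

Loading more pigment would leave the conversion incomplete and risk isotopic fractionation. Once the reagent works, it would also overshoot the target about tenfold.

He should dispense one mole of pigment for every four moles of nitrate wanted, dry it completely, and autoclave it tightly capped with 1 mL of the new solution. A cycle of 55 minutes at 120°C is a sensible start. The controls should approach full recovery after blank subtraction.

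Success with controls will not establish complete conversion of leaf extracts. Those should receive six hours of ultraviolet exposure in dichloromethane before drying, unless his own paired aliquots show the same yield and δ15N without it.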